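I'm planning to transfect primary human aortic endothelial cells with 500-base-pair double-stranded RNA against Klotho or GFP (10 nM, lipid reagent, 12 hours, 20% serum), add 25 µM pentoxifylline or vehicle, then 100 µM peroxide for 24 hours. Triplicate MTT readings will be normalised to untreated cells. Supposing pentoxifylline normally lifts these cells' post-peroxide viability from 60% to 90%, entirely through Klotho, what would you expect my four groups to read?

The length of that RNA stops me. Duplexes of 500 base pairs work for RNA interference in flies and worms, but human endothelial cells treat them as a sign of viral infection. They activate TLR3, RIG-I-like receptors, PKR and the OAS/RNase L pathway, bringing interferon, translational shutdown and often apoptosis.

Could that stress be mild enough to work around? At roughly 330 kDa, 10 nM is about 3 µg/mL, a strongly stimulating dose when delivered by lipid. Serum may soften the reagent's own toxicity, but it won't stop the cells sensing RNA. The GFP control shares the response, but that doesn't rescue the comparison, because cells that are dying and making little protein may be unable to mount Klotho-dependent protection in either arm.

With clean knockdown, you would get about 60% and 90% for GFP with vehicle and drug, and 60% for both Klotho groups. Here I'd expect all four to fall below 60%, possibly far below, with pentoxifylline's rescue blunted or absent and little difference between the two RNAs. I can't predict the exact values, and the lost protection would tell you nothing about Klotho.

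Switch to two independent Klotho siRNAs of about 21 nucleotides, with non-targeting and reagent-only controls. Confirm knockdown, and check that control-transfected cells still go from about 60% to 90% before interpreting the Klotho groups.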